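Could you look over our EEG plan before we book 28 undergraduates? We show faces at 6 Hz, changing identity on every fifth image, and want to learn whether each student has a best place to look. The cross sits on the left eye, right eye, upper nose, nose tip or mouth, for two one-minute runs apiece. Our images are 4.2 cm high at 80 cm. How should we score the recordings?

Before booking anyone, make the faces about 9.4 cm high. That takes you from 3° to 6.7°, where individual detection plateaus. At your present size, perhaps four of your 28 students would have a significant identity response at every cross, and noise around the threshold could masquerade as preference. After enlargement, expect roughly two thirds.

For scoring, choose the 1.2 Hz harmonics from the group spectrum, skipping 6 Hz multiples. Sum the segments around them for each student and cross, pooling occipitotemporal channels. Take about 20 surrounding bins, dropping the immediate neighbors and two most extreme values. Subtract their mean from the target amplitude and divide by their SD. Scores above 1.64 count as detections. A strong 6 Hz peak cannot substitute for this test.

Once most students pass at all crosses, flag noise-subtracted amplitudes more than 2.5 scaled median absolute deviations above each student's median. Bring those students back to see whether the preference repeats. Put your upper-nose cross just below the nasion, which is a sensible default, although its superiority is unproven.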